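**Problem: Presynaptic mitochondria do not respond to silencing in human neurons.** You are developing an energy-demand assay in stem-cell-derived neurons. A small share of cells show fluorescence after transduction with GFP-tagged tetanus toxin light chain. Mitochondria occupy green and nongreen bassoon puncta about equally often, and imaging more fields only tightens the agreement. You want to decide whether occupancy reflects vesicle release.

Nongreen boutons are not necessarily releasing. Toxin levels too low to see can still destroy VAMP2, masking an effect however strictly you threshold GFP.

Transduce sister wells in parallel with toxin or matched GFP-only virus, keeping labeling similarly sparse. Score only green boutons in both, and compare well averages within each differentiation. Check network activity too, since wells can differ.

How often hidden silencing occurs in human cultures is uncertain. Before trusting your original result, stain for uncleaved VAMP2 and compare nongreen boutons against toxin-free wells.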